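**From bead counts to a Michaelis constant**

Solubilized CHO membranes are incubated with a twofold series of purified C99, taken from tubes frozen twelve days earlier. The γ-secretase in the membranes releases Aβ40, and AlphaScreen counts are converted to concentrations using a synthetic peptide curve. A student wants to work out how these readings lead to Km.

Counts reflect paired beads, so reported product is P + B, where P is true product and B is extra pairing, probably through aggregates. The relative error, B/P, matters most when product is scarce. Synthetic standards lack B, and plateaus can hide it.

Limited observations link this distortion to frozen C99, especially beyond a week, so use substrate immediately after purification.

If B is negligible, diluting a reaction d-fold gives P/d against C99-matched standards. Therefore, confirm that reading × d stays constant for low-substrate reactions before fitting v = Vmax[S]/(Km + [S]).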